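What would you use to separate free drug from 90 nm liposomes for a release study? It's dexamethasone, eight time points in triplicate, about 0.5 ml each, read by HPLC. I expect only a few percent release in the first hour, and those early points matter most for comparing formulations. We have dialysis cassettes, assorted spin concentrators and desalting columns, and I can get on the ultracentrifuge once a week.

I'd use the spin concentrators, ideally 30 kDa regenerated cellulose. They separate in minutes and let you measure free drug directly, which matters when only a few percent has escaped. Dialysis lag would blur your early points, desalting columns dilute the sample and can strip drug from the bilayer, and samples would keep releasing while awaiting the ultracentrifuge.

Spin each 0.5 ml sample immediately at about 2,000 to 4,000 g for three to five minutes, collecting only 100 µl or so to avoid concentrating the liposomes much. Keep timing and temperature identical, and prerinse the units, removing residual liquid thoroughly.

First, check recovery of free dexamethasone at your lowest expected concentration, both alone and freshly spiked into empty liposomes. Below about 90% from buffer, discard the first filtrate or try another membrane. Extra loss with liposomes suggests partitioning into the bilayer. Confirm by light scattering or lipid assay that liposomes stay out of the filtrate.

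Include a true time zero, measure total drug after dissolving in methanol, and check that your HPLC can quantify 1% release. Dexamethasone can redistribute quickly on dilution, so pilot two dilutions and compare formulations at matched lipid concentration. If membrane binding proves unmanageable, fall back on desalting columns, collecting the free drug fraction.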